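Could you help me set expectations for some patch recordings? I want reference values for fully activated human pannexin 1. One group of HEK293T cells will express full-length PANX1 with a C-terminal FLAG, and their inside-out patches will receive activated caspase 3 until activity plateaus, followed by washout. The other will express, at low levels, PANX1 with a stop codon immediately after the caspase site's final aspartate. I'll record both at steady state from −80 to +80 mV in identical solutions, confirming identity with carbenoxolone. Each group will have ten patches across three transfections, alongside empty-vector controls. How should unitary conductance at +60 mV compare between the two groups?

The two groups should have essentially the same unitary conductance at +60 mV, roughly 80 to 100 pS depending on your solutions. Caspase 3 cuts after Asp379, exactly where your truncated construct ends.

The FLAG tag could spoil that comparison if it stayed on the channel and affected the pore. However, it lies beyond the cleavage site, so it leaves with the tail and is washed away. A tagged tail would persist only on an uncut subunit, and treating to a plateau should leave few of those.

You will therefore be recording the same protein in both groups. Expect matching conductances within patch-to-patch scatter, with either serving as your fully activated reference.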